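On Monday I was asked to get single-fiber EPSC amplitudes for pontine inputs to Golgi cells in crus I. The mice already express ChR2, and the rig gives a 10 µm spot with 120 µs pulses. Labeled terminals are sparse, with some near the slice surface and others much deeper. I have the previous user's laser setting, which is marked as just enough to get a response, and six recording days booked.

I should build a recruitment curve for every terminal and record at the start of its plateau, where successes stop growing, failures stop falling and onset is precise. The inherited setting cannot suit all depths. Worse, just enough light may evoke only late, wandering, quantal-sized events, costing me over half the true amplitude. For isolation I will trust the small spot, once shifting it sideways abolishes the response. Since this behavior has not appeared consistently elsewhere, I will also overlay my dimmest successes on minis to check.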